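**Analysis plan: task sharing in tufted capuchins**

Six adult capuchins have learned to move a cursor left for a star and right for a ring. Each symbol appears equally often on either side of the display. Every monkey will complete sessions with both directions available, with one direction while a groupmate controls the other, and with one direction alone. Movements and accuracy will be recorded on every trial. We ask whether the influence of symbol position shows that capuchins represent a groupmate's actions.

Before estimating compatibility effects, we will tabulate go and no-go response rates by monkey and condition. Two-choice training can leave animals responding to everything, which yields 50% accuracy at both compatibility levels and a meaningless solo zero.

Monkeys with both rates near one will receive go/no-go training with central symbols and rewarded withholding, until they reach 80% correct in two consecutive 40-trial blocks at the full response window. All conditions will then be repeated. A solo effect would show that a partner is unnecessary. Because published findings are mixed, we will check whether training changes our solo estimate.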